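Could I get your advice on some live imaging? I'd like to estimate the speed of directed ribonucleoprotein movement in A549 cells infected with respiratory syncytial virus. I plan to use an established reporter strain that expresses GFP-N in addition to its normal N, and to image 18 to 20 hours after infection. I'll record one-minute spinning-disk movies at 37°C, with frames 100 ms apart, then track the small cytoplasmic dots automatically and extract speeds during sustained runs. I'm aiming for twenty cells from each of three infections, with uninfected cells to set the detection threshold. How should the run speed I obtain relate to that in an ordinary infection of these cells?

What we're measuring is the displacement of a spot containing GFP-N. During a sustained run, its speed is set mainly by the motors and microtubules carrying it, so we need to ask whether the reporter changes that transport or whether something else could imitate it.

Could tagged N impair the virus? It might lower the yield or delay infection somewhat, but this established strain also supplies normal N, so the nucleocapsids contain a mixture. Making fewer particles doesn't make each one travel more slowly. To change speed appreciably, the tag would have to alter motor coupling or add substantial drag, and GFP adds little to the dimensions of a large nucleocapsid, especially one carried on a vesicle. A modest growth defect would mainly give us fewer tracks.

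Now imagine there were no directed ribonucleoprotein transport. Free GFP-N would give a haze, and small inclusions would mostly jiggle or drift. Neither would produce frequent fast, sustained runs. Autofluorescent vesicles can move that way, but the uninfected cells let us set the threshold above them. An occasional transported aggregate would have little effect on the median.

Could the tracker invent or miss runs? At a rough speed of 1 to 2 µm per second, a dot moves 100 to 200 nm between frames, about one spot width or less. Linking should be reliable outside crowded regions, and a one-second run covers far more distance than the localisation error of a few tens of nanometres.

We should therefore obtain a good estimate of run speed in an ordinary infection of A549 cells at 18 to 20 hours, probably of the order of 1 to 2 µm per second, with no correction needed for the reporter. We should describe it as speed during directed runs, since an average including pauses would be lower.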